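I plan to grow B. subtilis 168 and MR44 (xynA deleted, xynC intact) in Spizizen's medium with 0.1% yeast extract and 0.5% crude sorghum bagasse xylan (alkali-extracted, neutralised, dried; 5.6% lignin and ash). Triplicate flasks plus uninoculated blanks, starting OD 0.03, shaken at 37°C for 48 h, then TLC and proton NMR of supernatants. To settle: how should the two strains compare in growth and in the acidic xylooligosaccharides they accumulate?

The xylan is crude, and lignin-derived phenolics can inhibit bacteria, so the dose is worth working out. At 5 g/L of substrate, 5.6% gives 0.28 g/L of lignin and ash combined. Only part of that is lignin, and much of that will be polymeric. Free phenolic acids generally need something of the order of a gram per litre to hold back growth much near neutral pH, so this medium should be well short of that. Both strains also receive the same amount. The extract can be used as it is, with the uninoculated blanks accounting for its colour and turbidity.

The comparison therefore depends on the enzymes. Strain 168 secretes both XynA, a GH11 xylanase that cuts unsubstituted stretches of backbone, and XynC, a GH30 enzyme that cuts only near a methylglucuronic acid side chain. Together they release xylobiose and xylotriose, which the cells consume, and short acidic fragments, which they use poorly.

MR44 has only XynC. It will cut about once per accessible uronic acid substituent, leaving most of the xylose in longer acidic fragments and releasing little usable neutral sugar. Both strains should start growing similarly on the yeast extract, but 168 should continue to a clearly higher density, while MR44 levels off earlier.

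By 48 h, 168 should have accumulated mainly short aldouronates, especially methylglucuronoxylotriose, giving a prominent, relatively mobile TLC spot. MR44 should give a ladder of longer products extending back towards the origin, each typically carrying one methylglucuronic acid on the xylose next to the reducing-end residue. Some may retain arabinose from the sorghum xylan. Proton NMR should show a higher ratio of xylose to uronic acid in the MR44 products. Thus 168 should grow better, while MR44 should accumulate longer acidic xylooligosaccharides and a greater mass of them.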